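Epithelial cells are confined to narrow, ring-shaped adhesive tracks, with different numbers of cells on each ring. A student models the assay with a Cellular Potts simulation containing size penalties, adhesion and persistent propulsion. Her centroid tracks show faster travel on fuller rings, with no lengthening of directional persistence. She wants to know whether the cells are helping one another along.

**What else could explain the faster travel?**

Simulated cells may split and leak through neighbours that should block them. Centroids conceal this, and the unchanged persistence adds suspicion.

**How should she test that?**

She should view individually coloured cells, count each cell's connected pieces, and rerun every occupancy with only a connectivity constraint added, confirming that single cells still move realistically.

**How should she read the outcome?**

A speed-up that disappears or reverses once cells stay whole should be treated as an artefact. One that remains deserves a search for its mechanism.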